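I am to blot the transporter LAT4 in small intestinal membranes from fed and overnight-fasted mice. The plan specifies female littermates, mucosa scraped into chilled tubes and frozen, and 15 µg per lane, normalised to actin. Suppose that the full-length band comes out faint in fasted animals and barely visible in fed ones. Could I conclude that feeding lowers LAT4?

That assumes a crude mixture stays as it was when collected. Yet a sample that can still react keeps trading its starting material for products, and the analysis describes whatever is left. Even a normally stable trifluoromethyl group can become a carboxylic acid during weeks of crystallisation in wet solvent, leaving the chemist studying a different compound.

My chemistry would be different. Scraping probably breaks cells open among mucus and digestive proteases. Both groups would read low, and if feeding changes the protease load, unequal destruction could resemble regulation.

So I couldn't draw that conclusion, since scraping can degrade LAT4 beyond use for Western blots. I'll propose the slower villus preparation, which gives usable protein and still reveals phosphorylation changes. Keeping everything at 0–4°C, I'll wipe the opened gut, wash pieces three times in calcium- and magnesium-free PBS, rotate them in 2 mM EDTA for 30 minutes, and shake the villi into fresh buffer. Protease and phosphatase inhibitors go in at collection and lysis.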